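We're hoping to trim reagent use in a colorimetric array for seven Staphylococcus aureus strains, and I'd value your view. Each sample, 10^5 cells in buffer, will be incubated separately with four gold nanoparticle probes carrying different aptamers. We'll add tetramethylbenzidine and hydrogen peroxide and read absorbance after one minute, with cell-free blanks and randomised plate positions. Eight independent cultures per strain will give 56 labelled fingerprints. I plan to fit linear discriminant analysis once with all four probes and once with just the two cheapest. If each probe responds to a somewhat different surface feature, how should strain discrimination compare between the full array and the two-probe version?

The colour reports how quickly accessible gold surface catalyses tetramethylbenzidine oxidation, so I first ask what could change that rate without aptamer recognition. Staphylococcal catalase consumes peroxide, but 10^5 cells should remove little of the usual large excess in one minute, especially in acidic substrate buffer. Their turbidity should also be negligible.

Nonspecific adsorption or unequal cell numbers could shift the signal too. If that were all the array sensed, I would expect the four probes to move largely together, and two would do about as well as four. Given that they respond to different surface features, though, each should add some independent information, and contrasts between probes help remove that shared variation.

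Could the advantage just be fitted noise? With 56 independent cultures and seven classes, I have 49 degrees of freedom for a pooled covariance of only four variables, which is reasonable for linear discriminant analysis. Training accuracy will be somewhat optimistic, slightly more so with four probes, but that is unlikely to create a large gap. Leaving out one culture at a time gives a fair comparison.

I therefore expect the full array to discriminate better, with the two cheapest probes leaving more overlap between strains that differ mainly in the omitted features. The loss could be small if that pair happens to be complementary and the strains are well separated. I would compare the cross-validated confusion matrices from your 56 fingerprints and drop to two probes only if the strains you need to distinguish stay resolved.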